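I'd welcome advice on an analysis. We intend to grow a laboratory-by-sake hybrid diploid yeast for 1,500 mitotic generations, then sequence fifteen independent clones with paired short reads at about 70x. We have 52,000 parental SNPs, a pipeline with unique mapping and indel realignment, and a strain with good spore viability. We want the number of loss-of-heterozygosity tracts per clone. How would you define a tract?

Consider how many chances your definition will have to be wrong. Whenever a handful of real changes is sought among thousands of unchanged sites, even excellent accuracy can leave many false finds. Virologists encounter this in RNA from artificial bloodmeals, where rare base changes, probably oxidative damage, survive quality filters and get counted as diversity.

For you, the unchanged sites are heterozygous markers. Adjacent ones share reads and can share alignment mistakes, so a little cluster of homozygous calls could be credited as a conversion that never occurred.

Tracts with fewer than ten SNPs, especially two or three, can be false even with your pipeline. Diploid genotyping error is the likely explanation. Using markers heterozygous in the ancestor, define a tract as ten or more in a row homozygous for the same parent, and check depth for deletions. Ten is only an empirical starting point, so sequence a full tetrad from several clones. True tracts put the same allele in all four spores. Use the smallest cutoff at and above which the spores never disagree, and admit shorter tracts only with spore or Sanger confirmation.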